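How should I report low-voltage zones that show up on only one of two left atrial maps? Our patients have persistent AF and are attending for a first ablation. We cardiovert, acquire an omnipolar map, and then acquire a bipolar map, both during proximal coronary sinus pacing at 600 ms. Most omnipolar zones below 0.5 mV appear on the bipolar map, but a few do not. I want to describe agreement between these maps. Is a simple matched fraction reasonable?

Yes, calculate the matched fraction from the maps you have and report the leftover zones as not reproduced.

That reading becomes unsafe when the first map is recorded during AF and the reference is slow. Activation rate then differs between maps, and tissue that loses voltage only at high rates appears to recover. It takes an additional map at about 250 ms to recognise those zones. Your patients have a history of AF, but both of your maps were made after cardioversion at 600 ms from one site. A rate difference cannot explain the disagreement, and rapid pacing is unnecessary for your question.

You can proceed in the ordinary way.

1. Retain consistently captured beats, and remove ectopic beats and points with poor contact.
2. Put both maps on the same geometry and check that their density is similar. Exclude regions that either map barely covers.
3. Pair points no more than 3 mm apart along the surface.
4. Outline zones below 0.5 mV on each map, and decide how much overlap counts as a match before scoring them.
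5. Divide the number of matched omnipolar zones by the number assessed. Do the reverse for bipolar zones, since agreement need not be symmetrical.
6. Give the mean paired voltage difference and limits of agreement, allowing for the clustering of points within patients.
7. Repeat the matching with stricter and looser overlap rules to see how stable the fraction is.

When you inspect the mismatches, look at contact, registration, electrode orientation and values sitting near the cutoff. Bipolar amplitude depends on the angle between the electrode pair and the wavefront, so some disagreement is expected even under identical pacing. State that your result describes agreement at 600 ms, and avoid treating either map as proof of fibrosis.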